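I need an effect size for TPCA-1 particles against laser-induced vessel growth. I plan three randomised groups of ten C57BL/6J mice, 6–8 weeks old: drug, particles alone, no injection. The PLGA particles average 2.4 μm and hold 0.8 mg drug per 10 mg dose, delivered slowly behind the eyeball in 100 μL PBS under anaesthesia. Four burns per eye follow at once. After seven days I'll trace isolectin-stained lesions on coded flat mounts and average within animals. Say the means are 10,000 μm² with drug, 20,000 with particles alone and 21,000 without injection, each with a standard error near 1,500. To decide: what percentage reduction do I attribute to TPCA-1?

What I'm tracing is lectin bound to galactose-containing sugars, which occur on activated microglia and macrophages as well as endothelium. TPCA-1 inhibits IKK2 and should reduce macrophage recruitment, so could the outline shrink without fewer vessels? If vessel growth were untouched, I'd see equally large vascular networks with fewer rounded cells around them. To explain the whole difference, those cells would have to make up half the traced control area. That seems unlikely when tracing the continuous vascular edge, since cells inside it add no area and scattered cells outside are excluded.

I also wonder about putting 100 μL into a mouse orbit, where bulging of the eye could disturb laser focus and weaken the burns. But the particles-alone group receives the same volume and differs from uninjected mice by only 1,000 μm², against a standard error of roughly 2,100 for that difference. The injection cannot reasonably explain a halving.

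I would therefore use particles alone as the comparator and attribute a 50% reduction in day-seven isolectin-positive lesion area to TPCA-1, calculated as (20,000 − 10,000)/20,000. The standard error is about eight percentage points, giving a rough 95% confidence interval of 32–66%.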